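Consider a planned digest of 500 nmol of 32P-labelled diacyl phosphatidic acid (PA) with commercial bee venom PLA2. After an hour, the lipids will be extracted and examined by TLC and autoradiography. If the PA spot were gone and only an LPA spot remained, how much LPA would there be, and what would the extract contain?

Start from the balance of glycerol backbones: PA consumed = LPA recovered + other products + handling losses. Recovery equals 500 nmol only if the last two terms vanish.

The film cannot establish that. Monoglyceride carries no phosphorus, and liberated phosphate partitions into water, so an extract containing monoglyceride could also give a single spot. A product with that mobility can occur with fluorescent, ether-linked PA, while for diacyl PA the matter is unsettled.

Each surviving LPA retains one phosphate, however, so nmol LPA = total LPA dpm ÷ decay-corrected dpm per nmol of starting PA.

Composition requires detection that is independent of phosphate. Incubate unlabelled PA under the same conditions with and without PLA2, separate both extracts in hexane/diethyl ether/acetic acid near 60:40:1, and apply primuline. Include the smallest monoglyceride amount that would matter, which must be visible away from the origin.

A matching spot in both lanes calls for checking substrate and handling. One confined to the digest calls for purifying the LPA. With neither, use the extract at its counted LPA concentration.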